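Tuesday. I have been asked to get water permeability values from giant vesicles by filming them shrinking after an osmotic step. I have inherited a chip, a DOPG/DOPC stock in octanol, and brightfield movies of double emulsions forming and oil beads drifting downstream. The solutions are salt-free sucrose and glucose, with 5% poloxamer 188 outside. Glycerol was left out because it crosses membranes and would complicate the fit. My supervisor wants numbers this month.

I need sealed vesicles first, and oil beads prove nothing. With glycerol absent, this much poloxamer can burst membranes as octanol withdraws. Some labs are fine and others lose almost everything, and nobody knows why. I'll label the membrane and check dye retention in one small batch.

If it holds, I'll proceed. If it bursts, I'll try 0.1% w/v outside. Should oil then stay attached, I'll try confined flow near 1 mm/s, more lipid or DOPG, or one minute at 2,000 × g. Those fixes come from one setup, so I'll recheck before filming.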